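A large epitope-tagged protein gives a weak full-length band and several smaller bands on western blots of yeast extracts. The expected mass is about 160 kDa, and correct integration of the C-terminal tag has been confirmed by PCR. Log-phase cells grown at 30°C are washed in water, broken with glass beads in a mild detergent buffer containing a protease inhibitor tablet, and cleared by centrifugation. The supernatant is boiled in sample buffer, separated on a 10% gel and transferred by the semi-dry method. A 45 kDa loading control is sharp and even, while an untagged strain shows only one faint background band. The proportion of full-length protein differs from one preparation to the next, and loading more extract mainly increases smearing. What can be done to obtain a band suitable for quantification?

The likeliest cause is proteolysis during lysis, so switch to TCA extraction. Harvest 2 to 5 OD600 units, skip the wash, and bead-beat in cold 20% TCA. Pellet the precipitate, resuspend in SDS sample buffer, neutralize with Tris base and heat at 65°C for 10 minutes before clearing.

- Poor transfer probably contributes. Use a 6 to 7.5% gel and wet-transfer overnight at 30 V in the cold, with 10% methanol and 0.05% SDS. Stain the gel afterwards to check.
- Compare both extracts side by side. Fragments that persist with TCA probably arise in vivo, so try moving the tag.
- If you need native extracts, add fresh PMSF and use a pep4 deletion strain.

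For quantification, use a dilution series to find the linear range and normalize to total protein.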